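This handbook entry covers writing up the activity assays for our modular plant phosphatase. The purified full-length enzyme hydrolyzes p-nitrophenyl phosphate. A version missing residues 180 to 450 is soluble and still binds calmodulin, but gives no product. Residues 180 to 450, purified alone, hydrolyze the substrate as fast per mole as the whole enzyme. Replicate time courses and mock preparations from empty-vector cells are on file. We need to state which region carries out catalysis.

Most people would first assign catalysis to the region whose removal stops the reaction. For this enzyme, that is correct.

1. Check what the assignment rests on. A large deletion can mislead when loss of activity is the only evidence, because it may disable an intact neighboring element or shorten a necessary linker, even in a soluble protein that keeps another function. That situation calls for small deletions across the region and its flanks, tests of fragments, and replacements of equal length. Here, residues 180 to 450 work at the full rate by themselves. The fragment has no neighboring segments to borrow activity from or hold apart, so proceed with the existing data.

2. Take initial rates from the linear part of each time course. Later points can understate activity as substrate is consumed and phosphate accumulates.

3. Compare equal molar amounts of enzyme. The constructs differ in size, so equal masses would contain different numbers of molecules.

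4. Calculate (construct − empty vector)/(wild type − empty vector), using rates from the same run. Subtracting the mock preparation accounts for spontaneous hydrolysis and host phosphatases carried through purification.

5. Show the replicates and their spread. Describe the deletion mutant as having no detectable activity if it cannot be distinguished from the mock preparation, since every assay has a detection limit.

6. Put the full enzyme, deletion mutant and isolated region in one figure. Readers can then see that the region is both necessary and sufficient for this reaction. Include the protein gel so that they can judge purity and loading.

7. State that residues 180 to 450 contain the catalytic domain, and give the substrate, buffer and temperature so that others can repeat the measurement. No further mapping constructs are needed for this conclusion.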